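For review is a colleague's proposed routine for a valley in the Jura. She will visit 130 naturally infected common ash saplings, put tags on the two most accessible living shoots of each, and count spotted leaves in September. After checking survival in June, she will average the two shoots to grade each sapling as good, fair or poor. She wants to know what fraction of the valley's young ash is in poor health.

The grading step needs to change. On a badly damaged sapling, an accessible living shoot may well be a vigorous collar sprout. In naturally infected common ash saplings, shoots carrying over 20 leaves suffer less leaf necrosis than others and much lower mortality by the following growing season. The support for this is a modest number of shoots compared without pairing, but it is reason enough to avoid a scheme under which a tree with a dying top could be graded good.

She should score crown dieback on every sapling and assign the three grades from that alone. Her tags belong on the terminal shoots of two reachable lower branches. In September she should count all leaves, leaves with lesions and leaf scars. In June she should mark shoots living or dead, or missing where girdling occurred below the annual shoot.

Any shoot above 20 leaves should come out of the main shoot summary and go into a separate table stating the exclusion and that group's share, necrosis and mortality. I recommend proceeding, with the fraction in poor health calculated from crown grades.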